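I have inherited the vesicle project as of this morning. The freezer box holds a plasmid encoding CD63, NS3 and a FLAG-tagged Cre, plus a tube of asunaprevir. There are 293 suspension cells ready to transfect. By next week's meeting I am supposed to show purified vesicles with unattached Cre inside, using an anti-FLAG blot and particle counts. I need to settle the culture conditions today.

My instinct is to block the protease now and let it cut later, but later never comes. Fusion packaged under inhibitor remains tethered, even after 72 warm hours. Without inhibitor, cutting is apparently slow enough that some Cre gets carried in and then released. So my main flask gets no drug, and a little 3 µM flask provides the uncleaved reference. I'll collect at 48 hours and purify cold, with no maturation step. This rests on few blots, so I'll check free/(free + fusion), free Cre per particle and protease protection myself.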